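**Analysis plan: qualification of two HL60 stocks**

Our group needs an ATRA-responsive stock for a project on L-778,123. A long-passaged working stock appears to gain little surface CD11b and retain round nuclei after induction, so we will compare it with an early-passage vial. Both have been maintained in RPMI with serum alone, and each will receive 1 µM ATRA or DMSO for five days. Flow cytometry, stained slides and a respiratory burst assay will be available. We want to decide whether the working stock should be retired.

Neither stock encounters the prenylation inhibitor during this comparison. Cells kept in L-778,123 can show low CD11b and round nuclei while still differentiating, which makes transcript measurements and a 24-hour exposure with washout necessary. These cultures receive nothing expected to disrupt prenylation or delivery of proteins to the membrane, so we will take the conventional readouts at face value.

1. **Prepare the cultures.** We will run three independent inductions, matching seeding density, serum lot, ATRA preparation and DMSO concentration between stocks.

2. **Check quality.** We will confirm that both stocks are free of mycoplasma and record viability at harvest. A run will count only if the early-passage cells respond to ATRA, since failure in both stocks could reflect a bad reagent.

3. **Measure the primary endpoint.** On Day 5, we will measure surface CD11b on live single cells, using identical instrument settings and a fluorescence-minus-one control. Each stock's response will be its percentage of positive cells with ATRA minus its percentage with DMSO.

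4. **Collect supporting evidence.** A reader unaware of sample identity will classify 200 nuclei per slide as round, indented, banded or segmented. We will measure PMA-stimulated respiratory burst against an unstimulated aliquot from each culture.

5. **Compare the stocks.** Within each run, we will subtract the early-passage response from the working-stock response. We will report every difference, their mean and its confidence interval, treating the induction as the unit of replication.

6. **Make the decision.** A consistently weak CD11b response in viable cells, supported by immature nuclei and a weak burst, will be reported as impaired differentiation, and the working stock will be retired. Comparable responses will support keeping it. If variation between runs obscures the answer, we will report the comparison as inconclusive and start the project with the early-passage cells.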